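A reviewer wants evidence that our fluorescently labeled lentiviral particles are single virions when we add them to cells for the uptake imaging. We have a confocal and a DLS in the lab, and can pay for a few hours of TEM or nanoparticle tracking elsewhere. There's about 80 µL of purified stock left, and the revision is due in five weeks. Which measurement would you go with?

I'd use the confocal, because it tests the labeled particles you actually image and needs only a few microliters. Dilute them in your uptake medium, matching the experiment's dilution, serum, pH and holding time. This matters if they carry VSV-G, since purified vector can cluster in PBS or serum-free medium and disperse with serum. Let them settle sparsely on poly-L-lysine-coated glass. Measure integrated intensity for several hundred unsaturated spots, with 100 nm beads as a resolution reference, a label-only blank and a deliberately aggregated control. Report the fraction in the main intensity peak, and confirm identity with p24 staining after fixation and permeabilization.

Since small clumps also look diffraction limited, book nanoparticle tracking now as independent support, using about 10 µL in the same medium, ideally in fluorescence mode. Choose negative-stain TEM instead if the reviewer wants morphology, though drying can create clumps. DLS can flag large clusters but can't distinguish singles from doublets.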